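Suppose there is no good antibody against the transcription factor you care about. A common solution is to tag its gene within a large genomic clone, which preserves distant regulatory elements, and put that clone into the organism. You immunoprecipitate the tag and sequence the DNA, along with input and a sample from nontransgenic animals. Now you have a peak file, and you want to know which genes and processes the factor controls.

An aligner places a read by its sequence, so reads from your clone land at its original address, wherever you inserted it. One added copy gives an autosomal region one and a half times its normal coverage. Subtract input, and the leftover background is still enlarged by that factor. Your nontransgenic animals never had the extra copy, so you cannot count on them to correct it.

That is probably why a sliver of the genome can supply something like a quarter of a small peak set, making innocent neighbors look like targets. The evidence here is limited, so look for yourself. Multiply your peak total by the fraction of the mappable genome the clone covers, and compare the actual count with that and with the flanks.

Your default should be to remove the clone's whole span, however impressive the P values. Find the motif in what remains. Then make each removed peak earn its return through independent evidence, say a clear summit over a strong motif that seldom occurs locally by chance. Gene lists come last. If density and motif frequency in the span were ordinary all along, a flag may be enough.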